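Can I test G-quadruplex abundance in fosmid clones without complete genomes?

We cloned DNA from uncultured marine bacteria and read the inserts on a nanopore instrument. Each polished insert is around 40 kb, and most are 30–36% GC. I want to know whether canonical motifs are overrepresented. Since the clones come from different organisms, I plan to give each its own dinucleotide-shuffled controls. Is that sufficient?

What catches my eye is the combination of 40-kb inserts and low GC. Each insert has ample room for G-rich patches a kilobase or more across, just as a complete chromosome does. Such patches yield a disproportionate share of accidental motifs. Your controls handle differences between organisms, but they smear each patch over the entire clone, which depresses the expected count and can manufacture enrichment.

Keep them as a baseline, and rest your conclusion on a second set. Divide every insert into consecutive 1-kb blocks, dinucleotide-shuffle within each block, and join the blocks in their original order before searching both strands. Build 1,000 such libraries. If k contain at least as many motifs as the real library, p = (k + 1)/1,001. Give raw counts too, as expectations may be tiny.

The block size is a working choice, so also run 200 bp, bearing in mind that this can swallow genuine signal. A surplus seen only against whole-insert controls is shared with the surrounding DNA, although those motifs could still have a function.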